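Seeing that a compound barely occupies the outer site of the drug transporter OCT1, a hasty reader would conclude that it cannot hinder export of another drug. Yet it can slow export substantially, possibly by building up within the cell and obstructing the inner face. Each pair needs direct measurement.

More broadly, users of shared machinery can impede each other by amounts that a simple tally misses.

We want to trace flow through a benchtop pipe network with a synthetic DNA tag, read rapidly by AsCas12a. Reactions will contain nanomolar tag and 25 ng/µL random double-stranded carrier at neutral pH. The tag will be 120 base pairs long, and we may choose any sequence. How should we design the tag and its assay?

The parts correspond as follows.

- The transporter matches the guide-loaded enzyme, which is in limited supply.
- The exported drug matches the tag.
- The second compound matches carrier sites having a PAM and matching seed.
- Outer-site occupancy matches the decoy count, an incomplete measure of interference.

The resemblance is one of logic, with no shared molecular mechanism implied. Carrier will delay the signal, so a poorly chosen guide could make a pipe carrying tag appear empty at an early reading.

All seeds have equal expected decoy counts in this carrier, but their slowdowns differ severalfold. Here we also have an empirical ranking: purine-rich, low-GC seeds tend to lose least time, and pyrimidine-rich seeds, especially uracil-rich ones, most.

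Design several tags whose guides have at least five purines in the eight bases next to the PAM, keeping GC low mainly through adenine. Composition has exceptions, so test each in triplicate with and without carrier. Subtract no-target controls, measure time to half plateau, and use the tag that is quickest with carrier present.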